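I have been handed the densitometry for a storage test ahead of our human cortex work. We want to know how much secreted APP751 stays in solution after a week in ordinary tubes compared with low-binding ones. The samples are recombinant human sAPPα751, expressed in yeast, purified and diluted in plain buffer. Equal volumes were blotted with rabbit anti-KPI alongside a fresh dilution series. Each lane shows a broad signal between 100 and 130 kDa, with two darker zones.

Two zones with anti-KPI make me pause. In cortex extracts, this kind of antibody can detect an extra band near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise, possibly immature APP or APLP2. There I would box only the upper band that overlaps the upper sAPPα signal. Even then I could not call it secreted without excluding full-length APP, which runs in much the same place.

But these tubes contain one purified recombinant protein. There is no tissue to supply APLP2, and the construct ends at the α-cleavage site, so no full-length APP was ever made, mature or immature. The spread probably reflects uneven glycosylation. Both zones belong to the protein we are trying to recover, and leaving one out would discard real signal.

I will therefore measure it as usual. I will draw one fixed-size box over the whole 100–130 kDa signal, subtract local background and check that each value falls within the linear part of the dilution series. Recovery for each tube type is then the amount remaining divided by the amount added.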